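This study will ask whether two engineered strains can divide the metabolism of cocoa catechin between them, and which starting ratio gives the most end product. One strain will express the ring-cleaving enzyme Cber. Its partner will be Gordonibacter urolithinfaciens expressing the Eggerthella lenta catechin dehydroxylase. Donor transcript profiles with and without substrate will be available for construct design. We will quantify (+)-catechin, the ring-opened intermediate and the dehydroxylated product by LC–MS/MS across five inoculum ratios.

The conventional design would transfer the subunits and regulator, perhaps with any genes induced by substrate, and it would yield an inactive partner. In G. urolithinfaciens this enzyme needs accessory genes that are constitutively expressed and so escape an induction filter. The intermediate would accumulate at every ratio, which could be misread as poor exchange between the strains.

We will therefore define the insert from the complete locus. It will contain cadhABC, cadR and all the shared accessory genes at the end of the tandem dehydroxylase array, a combination that is active in this host. Neither fold change nor annotation will be grounds for omitting a gene.

Each run will include the partner alone, the donor and an empty-vector host, all supplied with ring-opened (+)-catechin, since G. urolithinfaciens cannot open the ring itself. These cultures will measure dehydroxylation independently of exchange. The mixed cultures will receive intact (+)-catechin.

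Yield will be calculated as moles of dehydroxylated product, less the matching empty-vector co-culture background, divided by moles of catechin supplied. We will carry forward the ratio with the highest mean yield.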